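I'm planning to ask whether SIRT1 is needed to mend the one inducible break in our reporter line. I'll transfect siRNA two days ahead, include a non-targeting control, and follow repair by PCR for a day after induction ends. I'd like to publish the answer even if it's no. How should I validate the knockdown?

You will be reducing a cell's entire supply to test a very small demand. Whenever a response needs little, the remainder can satisfy it. Plant cells carrying an inducible gene for making auxin, for instance, can grow extra callus from leaky expression alone, spoiling the uninduced baseline.

Your knockdown may be a similarly false zero. Even with a faint SIRT1 band and raised p53 acetylation, substantial SIRT1 can reach the break, probably because few molecules are needed. Normal repair would then tempt you into an unsupported no.

Validate by ChIP beside the cut, for both SIRT1 and its substrate mark H4K16ac, with IgG and total histone controls. Harvest before induction, at its end, and 4, 16 and 24 hours afterwards, because recruitment may merely be delayed. Answer no only if repair stays normal while SIRT1 remains near background and acetylation remains elevated.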